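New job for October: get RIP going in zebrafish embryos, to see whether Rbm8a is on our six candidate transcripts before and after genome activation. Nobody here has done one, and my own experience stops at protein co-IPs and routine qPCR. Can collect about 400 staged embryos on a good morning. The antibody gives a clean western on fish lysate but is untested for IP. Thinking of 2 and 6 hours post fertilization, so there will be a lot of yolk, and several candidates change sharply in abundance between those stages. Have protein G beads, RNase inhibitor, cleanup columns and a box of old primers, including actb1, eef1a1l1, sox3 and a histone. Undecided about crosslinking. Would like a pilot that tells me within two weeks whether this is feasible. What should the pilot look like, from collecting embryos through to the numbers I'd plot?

I'd pilot native RIP, since Rbm8a sits in the stable exon junction complex. Spend week one testing the IP by western, ideally checking for eIF4A3 too, and validating primers. In week two, run three collections per stage.

- Dechorionate 200 embryos per stage with pronase, deyolk gently and keep cold.
- Lyse in 1 ml of 20 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.5% NP-40, with RNase and protease inhibitors. Spin at 16,000 g for 10 minutes, avoiding the lipid.
- Save 5% as input. Split the rest between 5 µg antibody and matched IgG, each on 25 µl beads, for two hours at 4°C.
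- Wash five times, extract with TRIzol, and clean up with DNase. Use random primers, because poly(A) tails change between stages, and include no-RT controls.

Plot percent input for each collection and stage, which accounts for changing abundance. Then plot each amplicon's enrichment over IgG. Include intronless sox3 and the histone, checking that both are detectable at 2 hours. Intronless mRNAs may be weakly bound, depending on transcript and protocol, so check yours against IgG before calling them negatives. Spliced actb1 and eef1a1l1 are likely positives, though translation may have stripped complexes from maternal copies.

I'd proceed if spliced transcripts run roughly tenfold over IgG, ideally with higher recovery than the intronless pair. If protein comes down without RNA, try 0.1% formaldehyde. If the IP fails, try another antibody or inject tagged Rbm8a mRNA, which suits 6 hours better.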